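A mycobacteriologist would assume that a mutant differs from its parent only in the targeted gene. But slow-growing mycobacteria need their ESX-5 secretion system unless their outer membrane leaks. Isolating an ESX-5 mutant therefore picks out cells with unrelated envelope defects, which remain when the gene is restored.

I have also been reading about HIV reporters in dividing T cells. Integrated copies dwindle, probably because cells expressing them are outgrown. A drug that both reduces integration and silences the survivors can consequently look useless at a late harvest. In each case, the cells examined have been filtered by their ability to grow.

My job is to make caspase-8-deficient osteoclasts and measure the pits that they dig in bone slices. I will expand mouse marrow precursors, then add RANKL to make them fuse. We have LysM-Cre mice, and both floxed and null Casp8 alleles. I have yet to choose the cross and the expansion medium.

My expansion is another such filter. Early myeloid progenitors need caspase-8, as the mycobacteria need ESX-5, so I could collect whichever cells avoid the problem. Mine would probably be undeleted, without any second defect, and would gain ground as the silent T cells do. Normal pits might then persuade me that caspase-8 is irrelevant.

For osteoclasts this is only a suspicion. For macrophages, flox/null marrow in L929 medium can give no deleted cells, possibly because one excision kills too early, whereas flox/flox marrow in plentiful M-CSF can work with necroptosis left intact. Even that varies between labs.

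I will pilot Casp8 flox/flox LysM-Cre donors beside Cre-negative littermates, expanding in 100 ng/mL recombinant M-CSF without necrostatin-1. I will check deletion by PCR and immunoblot before adding RANKL and again after fusion, and score pits only if caspase-8 is gone.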